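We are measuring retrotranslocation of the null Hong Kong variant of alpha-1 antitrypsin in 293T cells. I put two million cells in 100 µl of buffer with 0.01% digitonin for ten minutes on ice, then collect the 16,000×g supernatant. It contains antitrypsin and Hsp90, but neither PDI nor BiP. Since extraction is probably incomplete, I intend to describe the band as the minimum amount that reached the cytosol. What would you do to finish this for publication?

Spin that supernatant again at 100,000×g for 30 minutes at 4°C, reserving an aliquot first. It can hold antitrypsin inside transport vesicles that PDI and BiP miss, so your supposed minimum is actually a maximum for the free protein extracted. Anything from a little to all of the band could be enclosed.

Probe every fraction for ERGIC-53, which should be absent after clearing. Check that trypsin destroys the remaining antitrypsin without detergent, using Triton X-100 to confirm digestibility. Publish the cleared signal divided by the sum of that signal and both pellets, adjusted for cell equivalents.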